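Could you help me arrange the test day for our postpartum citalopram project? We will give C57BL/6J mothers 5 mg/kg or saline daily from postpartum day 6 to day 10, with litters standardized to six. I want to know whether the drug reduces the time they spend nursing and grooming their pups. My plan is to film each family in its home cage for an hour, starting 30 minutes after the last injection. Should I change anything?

Keep each mother with her litter throughout the recording, as you planned.

Removing pups matters when the aim is to detect a fall in marble burying. C57BL/6J dams bury only about one of 20 marbles with their young present, leaving a drug almost nothing to lower. Your outcomes are nursing and pup grooming. Both require pups, and a low tendency to bury puts no limit on measuring either.

Randomize dams to citalopram or saline, and inject both groups with the same brief handling. Set up the cameras beforehand, leave the nests intact, and film at a consistent point in the light cycle. Define nursing and pup-directed licking before anyone watches the videos, then have a scorer who is blind to treatment total the minutes spent on each.

Treat each dam and her litter as one experimental unit, and report the difference between groups with a confidence interval for each behavior. Go ahead with the one-hour home-cage recordings, with all six pups in the nest.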